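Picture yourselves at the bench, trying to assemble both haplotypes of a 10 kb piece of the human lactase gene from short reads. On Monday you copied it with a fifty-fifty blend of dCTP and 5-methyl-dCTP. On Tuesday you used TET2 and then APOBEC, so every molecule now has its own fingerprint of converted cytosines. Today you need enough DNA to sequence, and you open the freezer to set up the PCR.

Take out the 5-methyl-dCTP again. With ordinary dNTPs alone, these long converted molecules may give you an empty lane, whereas with it they can amplify efficiently. It pairs with G, so your fingerprints are safe. Start at 100 micromolar each of methylated and ordinary dCTP, with the other three at 200 each, and choose a long-range polymerase that accepts it and reads uracil. The evidence is still sparse, so put a standard reaction in the neighbouring lane. Remember to use this nucleotide twice, once to mark and once to amplify.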